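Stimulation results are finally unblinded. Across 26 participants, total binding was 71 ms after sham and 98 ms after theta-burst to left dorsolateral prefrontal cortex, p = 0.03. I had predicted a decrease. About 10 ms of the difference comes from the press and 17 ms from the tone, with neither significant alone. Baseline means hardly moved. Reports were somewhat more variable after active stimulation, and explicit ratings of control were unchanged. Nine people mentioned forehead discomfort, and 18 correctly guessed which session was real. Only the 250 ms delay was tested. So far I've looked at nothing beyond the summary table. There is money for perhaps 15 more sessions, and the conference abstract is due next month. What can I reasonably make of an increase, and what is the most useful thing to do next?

Treat it as a tentative increase in measured binding that you can't yet attribute to perception, prefrontal cortex or agency. Your numbers imply a 95% interval of roughly 3 to 51 ms, the direction was unpredicted, and blinding was doubtful.

I'd first suspect that discomfort or reduced attention made people occasionally report the wrong event. That moves each mean inward by roughly the error rate times the delay, so errors on an extra 4 to 7% of trials would give your 10 and 17 ms. It fits the greater variability, stable baselines and unchanged control ratings. Noisier timing also fits, since an event timed less precisely gets pulled further towards its partner. Chance is close behind, and a specific effect on binding last. Means can't separate these.

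Spend nothing until you've seen the individual data. Look for untrimmed reports clustering near the other event. For each person and session, fit a mixture of the two baseline distributions placed 250 ms apart, and compare it by AIC with no-binding and causal-inference (perceptual binding) models. See whether wrong-event rates rise after stimulation, and whether the increase survives without people favouring the mixture.

Plot all 26 differences, check clock wraparound and session order, and rerun with medians and with each person left out. Then see whether the increase tracks changes in baseline variability, discomfort or correct guessing. Dependence on two people suggests a fluke, while tracking baseline variability favours the precision account.

If it holds, use the sessions to pilot an equally uncomfortable control site, with a longer delay added. Fifteen sessions buy only seven pairs, and replication needs at least 40, so don't top up this sample.

Submit the abstract as an unexpected increase with unchanged explicit control, reporting the interval, variability and blinding, and labelling the new analyses exploratory.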